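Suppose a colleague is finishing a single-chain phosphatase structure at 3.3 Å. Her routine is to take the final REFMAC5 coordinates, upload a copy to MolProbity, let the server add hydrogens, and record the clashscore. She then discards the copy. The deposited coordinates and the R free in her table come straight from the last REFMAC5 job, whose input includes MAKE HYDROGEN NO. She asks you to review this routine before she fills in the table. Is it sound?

A clashscore arises from placing hydrogens on a finished model and counting serious atomic overlaps per thousand atoms. R free comes from a different calculation, in which the refinement program compares the model's predicted amplitudes with reflections withheld from fitting.

Hydrogens become a concern when they take part in the refinement. For single-chain proteins refined in REFMAC5 at worse than 3 Å, including them in riding positions usually raises R free by about half a percentage point, even though no parameters are added. Her protein and resolution fit that description.

Her hydrogens, however, exist only in a copy made after refinement has ended. The REFMAC5 job excludes them, and the copy never goes back into it. Whatever the reason for the penalty, these atoms cannot affect either the deposited coordinates or the reported R free. They are simply what MolProbity needs to measure contacts properly.

The routine is sound. She should let the server add hydrogens as usual and enter its clashscore beside the R free from her final job.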